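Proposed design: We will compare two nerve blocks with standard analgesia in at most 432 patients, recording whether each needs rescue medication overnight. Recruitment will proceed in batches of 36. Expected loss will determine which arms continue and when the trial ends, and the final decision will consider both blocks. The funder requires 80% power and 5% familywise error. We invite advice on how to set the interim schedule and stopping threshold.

Reviewer's comment: The schedule matters because this design can stop learning about an option without removing it from the conclusion.

A rule that values only information likely to change its mind will pass over estimates that already seem convincing. Some of these are convincing by chance, and they remain so for want of new data. This is the probable reason that such rules yield more false discoveries.

A look after the first batch would judge each arm on twelve patients. A block with a few fortunate nights could be retired from recruitment and later reported as superior, although it offers no benefit.

The proposal should state that dropping can lift familywise error above 5% even with enrolment fixed at 432 and the final rule unchanged, and that the size of the first stage will be used to control this. Start by showing that a single-stage trial meets both targets with type I error to spare. Introduce dropping at the fixed total, and extend the first stage in steps of 36 until error under the null is acceptable. After checking power, and no sooner, select the largest stopping threshold that meets both requirements. Report the final rates from about 5,000 fresh simulations per scenario, which give a standard error of 0.3 percentage points near 5%.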